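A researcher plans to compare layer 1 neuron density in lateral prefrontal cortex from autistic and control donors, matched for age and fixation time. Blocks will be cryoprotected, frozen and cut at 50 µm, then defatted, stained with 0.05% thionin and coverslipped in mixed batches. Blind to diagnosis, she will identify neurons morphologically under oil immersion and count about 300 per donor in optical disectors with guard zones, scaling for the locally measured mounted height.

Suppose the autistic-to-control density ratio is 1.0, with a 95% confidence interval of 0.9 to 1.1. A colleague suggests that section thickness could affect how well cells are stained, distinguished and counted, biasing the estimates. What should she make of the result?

She should conclude that layer 1 neuron density in this region is similar in the two groups, with differences larger than about 10% in either direction unlikely.

For thickness to hide a real difference, it would have to distort counts more in one group, by just enough to cancel that difference. Nothing here suggests this. Thionin is a small dye that readily penetrates defatted 50 µm sections, and oil immersion lets her distinguish cells through their depth. Guard zones avoid the damaged surfaces, while local height measurements correct for uneven collapse. With matched fixation, mixed batches and blind counting, any remaining error should affect both groups alike and largely cancel in the ratio.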